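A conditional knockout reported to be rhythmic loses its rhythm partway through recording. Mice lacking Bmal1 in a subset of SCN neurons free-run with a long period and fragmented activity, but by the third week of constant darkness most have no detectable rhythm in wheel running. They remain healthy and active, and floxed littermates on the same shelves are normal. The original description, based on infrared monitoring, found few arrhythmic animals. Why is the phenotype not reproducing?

My best bet is that the phenotype is reproducing, and that you are seeing its more severe end under different recording conditions. A long period with fragmented activity suggests a weakly coupled SCN. Such mice can stay weakly rhythmic under infrared sensors yet lose their wheel rhythm after two or three weeks of darkness, so don't assume that wheels sharpen a weak rhythm. This may not hold in every line or lab, so check it in yours. Normal littermates make a cabinet problem unlikely.

I would consider these causes, in order:

1. The readouts differ. Wheels measure motivated running and feed back on the clock, while infrared sensors capture general movement. Record both from the same cages for about four weeks of darkness, and include a group with infrared sensors and no wheel.

2. The duration or scoring differs. A periodogram covering the whole record can be significant on the strength of the first ten days. Apply the original window, bin size and threshold, then score the fraction rhythmic in early and late ten-day windows separately. Check that controls pass in both and that mutants run enough to score.

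3. Your deletion is more extensive. Compare the Cre line, Cre zygosity and use of flox/flox versus flox/null animals with the original description. Test ear DNA for the recombined allele, since unnoticed germline deletion produces flox/null mice, and stain the SCN for BMAL1. Replace breeders that transmit an unintended null allele.

4. Background, age or sex differs. Any of these could tip a marginal rhythm, so match them in the next cohort, along with the prior lighting schedule.

Start with the reanalysis, which costs nothing, and add infrared sensors for two weeks if the mice are still in darkness. A rhythm in general movement alongside arrhythmic running points to the readout. If only the mice without wheels stay rhythmic, wheel access itself matters. If both groups lose their rhythm only after the published window, time in darkness explains the difference. If they lose it within that window, concentrate on the genetics.

Should it remain unclear, use body temperature telemetry or PER2::LUC imaging of SCN slices, remembering that slices may not match the intact animal. Progressive loss of the running rhythm may be a real feature of the line, but it does not prove that the SCN has stopped.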